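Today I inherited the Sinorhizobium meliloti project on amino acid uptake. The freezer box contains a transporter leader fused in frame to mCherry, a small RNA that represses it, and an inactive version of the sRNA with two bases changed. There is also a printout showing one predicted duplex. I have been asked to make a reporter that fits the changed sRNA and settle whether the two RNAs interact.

I should map every match to the mutated segment, then repair the sites both separately and together. Following the printout alone could leave a second required duplex broken, and I would wrongly dismiss a real interaction. I will scan the leader and first codons against the surrounding 10–15 sRNA bases, keeping weak and wobble-containing matches. Two sites would mean three new reporters. Each, plus the original, gets empty vector and both sRNA versions in turn, with repression calculated as its vector signal over its sRNA signal. If only the double repair switches specificity, I will conclude that both sites matter.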